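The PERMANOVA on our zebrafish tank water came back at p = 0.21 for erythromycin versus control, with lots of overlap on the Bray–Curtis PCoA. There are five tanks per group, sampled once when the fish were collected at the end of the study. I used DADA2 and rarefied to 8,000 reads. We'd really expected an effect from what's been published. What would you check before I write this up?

I'd first check whether your samples match the published ones. If those studies used gut or skin, or higher doses, your result needn't conflict with them, since tank water can change little while the fish's microbiota shifts. Five tanks per group will also only reliably reveal a large effect. DADA2 and 8,000 reads are unlikely to be the problem.

I'd work through these in order:

1. Check timing and exposure. At low doses, a shift in water can take two weeks to become clear and fade within a week of clean water, even while skin stays altered. A short exposure or a gap before collection could therefore miss it, though the timing may differ in your system. Look at water changes, any shared recirculation and measured concentrations, as erythromycin degrades, particularly in acidic water. Sampling after netting could also have stirred up debris that masked a difference.
2. Look at the effect size. With ten tanks in two groups, R² averages about 0.11 by chance alone, so judge yours against that. Confirm that there is one row per tank, and run betadisper to see whether treatment changed variability.
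3. Colour the PCoA by rack, stocking density and extraction batch. If one matters, and isn't confounded with treatment, include it in the model, though you can only afford one or two terms.
4. Confirm that rarefying dropped no tanks, that samples look unlike the blanks, and that chloroplast and mitochondrial reads were removed.
5. Run one sensitivity analysis with Aitchison distance, since Bray–Curtis is driven by abundant taxa, and many aquatic Gram-negatives are fairly insensitive to erythromycin. Report both results, and label any taxon-level tests as exploratory, with FDR correction.

If you kept the fish, sequencing their guts is the best next step, with tank still the replicate. Leftover water DNA could go into qPCR for total 16S and resistance genes such as ermB, which can change without an obvious shift in composition.

If nothing turns up, write that you detected no difference in water community composition at the endpoint, giving R², p, the sample size and days since the first and last dose, without claiming there was no effect. For a repeat, sample on the last day of exposure, and add baseline and mid-exposure samples and more tanks.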